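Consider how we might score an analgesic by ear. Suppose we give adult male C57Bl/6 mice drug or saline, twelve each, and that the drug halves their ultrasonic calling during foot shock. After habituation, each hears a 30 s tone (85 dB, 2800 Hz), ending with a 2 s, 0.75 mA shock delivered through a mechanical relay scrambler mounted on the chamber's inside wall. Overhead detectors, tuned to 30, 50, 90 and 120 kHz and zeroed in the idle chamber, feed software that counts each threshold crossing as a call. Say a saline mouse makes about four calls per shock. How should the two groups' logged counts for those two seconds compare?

We should expect similarly high counts in both groups, with the halving largely buried. Could the shock equipment itself register as calling? Here it almost certainly will. Mechanical relays make sharp, broadband clicks extending into ultrasound, and ours switch repeatedly inside the chamber during exactly the seconds we score. Zeroing with the scrambler idle cannot remove them, and our software accepts any threshold crossing. At a rough estimate we would log tens of clicks or more per shock, against a true difference of two calls. We should move the scrambler outside, fire it with the chamber empty to check for remaining noise, and identify calls from spectrograms before judging the drug.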